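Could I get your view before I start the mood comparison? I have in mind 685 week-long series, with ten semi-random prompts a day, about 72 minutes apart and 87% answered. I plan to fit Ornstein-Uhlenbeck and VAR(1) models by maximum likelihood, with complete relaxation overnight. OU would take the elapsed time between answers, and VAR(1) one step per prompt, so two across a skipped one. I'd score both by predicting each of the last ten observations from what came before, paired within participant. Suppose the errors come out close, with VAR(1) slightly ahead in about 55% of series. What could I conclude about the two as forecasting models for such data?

My first thought is whether the 13% of missed prompts favour OU, since it knows the elapsed time. But your VAR(1) takes two steps across a skip, so both models allow for the longer gap, and both reset overnight. OU's extra information is just the jitter around 72 minutes, which is what you want to test. With 685 series, the standard error on the win rate is roughly two percentage points, so 55% is probably a real edge, though a slight one. Report the paired error difference with its interval. You could conclude that the two forecast about equally well at this sampling rate, and that exact timing buys no practical advantage.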